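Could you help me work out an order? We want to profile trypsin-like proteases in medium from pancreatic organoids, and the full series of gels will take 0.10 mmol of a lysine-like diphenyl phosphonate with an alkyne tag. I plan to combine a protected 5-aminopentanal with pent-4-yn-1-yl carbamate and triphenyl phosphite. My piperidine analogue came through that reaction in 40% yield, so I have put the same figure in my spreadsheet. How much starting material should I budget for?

Settle how you will mask the nitrogen first, because that determines the budget. Your piperidine yield will not transfer to a Boc-protected lysine precursor. Mono-Boc aminopentanal cyclises, and the doubly protected aldehyde gives 5% or less in this Birum-Oleksyszyn condensation, possibly because the Lewis acid removes one Boc group. With 5-azidopentanal, expect about 60–70%.

Order 5-bromopentan-1-ol and take a pilot batch through these steps.

1. Heat it with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with dichloromethane, acid or copper. Small organic azides can explode, so keep batches small, use a shield and never distil them.
2. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, warming from 0 °C to room temperature.
3. Stir the aldehyde with your carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Exclude added reductants, which could promote azide-alkyne cycloaddition.
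4. Reduce with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature, supplying water to hydrolyse the iminophosphorane. Filter off the resin.
5. Confirm azide loss by infrared spectroscopy, and check the alkyne and both phenyl esters by NMR and mass spectrometry.

The starting amount equals the moles required divided by the product of the fractional yields. The 60–70% estimate rests on few examples and covers only the condensation, so measure all four yields yourself. With placeholder values of 0.8, 0.7, 0.6 and 0.5, you would need 0.10/0.168, or about 0.6 mmol of bromo alcohol. A 5% condensation would raise that twelvefold.

Before running the organoid series, test representative proteases by progress curves and jump dilution, and include inhibitor-pretreated controls. A gel band alone does not prove irreversible binding.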